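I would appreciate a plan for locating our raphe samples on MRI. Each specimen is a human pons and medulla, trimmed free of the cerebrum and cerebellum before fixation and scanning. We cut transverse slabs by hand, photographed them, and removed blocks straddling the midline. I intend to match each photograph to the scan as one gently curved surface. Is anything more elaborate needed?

Your single surface is appropriate. Fitting the sides separately and blending them helps when cerebral hemispheres can shift on either side of their fissure. The pons and medulla are continuous across the midline, so that cause is absent.

Use one 3D specimen mask. Fit rigid, affine and sparse in-plane transformations, then optimize in-plane and depth displacements jointly to follow any curve in the cut. Confirm the result with anatomical overlays and independent landmarks, and carry your block outlines through that one mapping.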